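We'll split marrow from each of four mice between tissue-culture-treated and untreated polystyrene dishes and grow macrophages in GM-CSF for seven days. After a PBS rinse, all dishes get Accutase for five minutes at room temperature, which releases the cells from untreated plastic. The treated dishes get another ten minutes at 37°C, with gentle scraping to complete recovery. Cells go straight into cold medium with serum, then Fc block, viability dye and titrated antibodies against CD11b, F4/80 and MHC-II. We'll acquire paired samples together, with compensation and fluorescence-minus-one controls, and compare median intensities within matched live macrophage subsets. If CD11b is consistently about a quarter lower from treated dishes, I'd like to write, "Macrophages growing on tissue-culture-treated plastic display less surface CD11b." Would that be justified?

Splitting each marrow takes care of differences between mice, and paired acquisition with titrated antibodies should handle staining and instrument drift. GM-CSF gives a mixture of macrophages and dendritic-like cells, but comparing matched live subsets deals with much of that. So I could believe a consistent 25% difference in the tubes. What I'm wondering is whether it was there in the dishes.

One group gets five minutes of Accutase at room temperature. The other gets fifteen minutes, ten of them warm, plus scraping. That's three times the exposure, and if proteolysis runs two or three times faster when warm, perhaps five to seven times the digestion. Accutase does lose activity at 37°C, but we can't count on that happening within ten minutes.

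It's a gentle reagent, but it's still proteolytic, and CD11b is an exposed integrin. Losing just 3% of the epitope per minute during that extra step would give you your entire quarter. I don't know that your antibody's epitope is that sensitive, but nothing here excludes it. Warming and scraping could also bring CD11b to the surface or drive its internalisation, so even the direction of the bias is uncertain.

Would anything downstream catch it? Cold serum medium limits further damage without restoring what has gone. Cells with trimmed proteins still exclude viability dye, and fluorescence-minus-one controls only define background. Unchanged F4/80 or MHC-II wouldn't settle it either, since proteins differ in susceptibility. And because the longer harvest always accompanies treated plastic, an artefact would repeat nicely across all four mice.

We could give both groups the long digestion, but cells that float off early would be exposed differently from those still attached. Taking out the enzyme is cleaner.

So I wouldn't write that sentence from this design. Harvest both dish types identically, using the same time in cold EDTA and the same gentle scraping, and check that live recovery is high in both so you aren't selecting different cells. If CD11b is still a quarter lower, your sentence would be justified.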